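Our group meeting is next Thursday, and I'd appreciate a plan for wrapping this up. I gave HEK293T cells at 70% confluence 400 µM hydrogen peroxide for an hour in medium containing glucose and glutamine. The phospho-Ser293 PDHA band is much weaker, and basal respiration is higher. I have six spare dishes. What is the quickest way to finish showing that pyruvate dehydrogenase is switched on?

Your treatment is an oxidant, which changes what that weaker band means. Activity most likely fell, because reversible oxidation of DLAT at Cys488, Cys586 and Cys618 can overrule PDHA dephosphorylation. The glutamine could account for your higher respiration.

Treat three dishes and keep three as density-matched controls. Harvest mitochondria in reductant-free buffer containing phosphatase inhibitors, preserving both modifications, then measure enzyme activity relative to protein. Later, retest respiration with glutaminase inhibited.

Not every lab sees this inhibition, so check your own rates before putting a direction on Thursday's slide.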